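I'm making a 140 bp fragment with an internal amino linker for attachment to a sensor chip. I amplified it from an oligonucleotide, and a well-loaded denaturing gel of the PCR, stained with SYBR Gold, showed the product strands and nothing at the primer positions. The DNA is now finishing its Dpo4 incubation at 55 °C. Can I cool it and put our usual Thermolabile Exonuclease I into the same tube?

Yes, go ahead. Same-tube digestion causes trouble when leftover primers pair at 37 °C and Dpo4 extends them into exonuclease-resistant dimers. Your sensitive gel shows that PCR has already depleted the primers, so there is no need to remove the polymerase and nucleotides first.

Use 0.5 µl of exonuclease per 100 µl of cooled reaction and give it 4 minutes at 37 °C. Keep the tube on ice until the block reaches 80 °C, then heat for 1 minute. Finish with a column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.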